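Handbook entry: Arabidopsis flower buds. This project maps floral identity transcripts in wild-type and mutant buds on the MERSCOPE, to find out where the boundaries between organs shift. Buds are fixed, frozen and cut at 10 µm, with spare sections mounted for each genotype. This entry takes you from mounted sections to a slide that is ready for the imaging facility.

1. Photograph autofluorescence at 10× in the DAPI channel before hybridization. Save the settings so that later pictures are comparable.
2. Photobleach for 3–8 hours in 70% ethanol and photograph again. Bright buds need the longer exposure, because background hides transcript spots.
3. Hybridize, embed, and give one day in clearing buffer with proteinase K at 47 °C to remove protein.
4. Hold in enzyme-free clearing buffer at 37 °C for one to four days. **Do not wait for the buds to disappear or redigest because you can see them.** Protease and detergent leave cell walls behind, so demanding transparency could reject every good slide.
5. Recheck autofluorescence on the imaging day, before stain obscures it. If it is high, bleach for 3 more hours.
6. Apply DAPI and PolyT and verify the staining. Load once background has dropped and nuclei are distinct, since imaging depends on fluorescence contrast.

These timings are borrowed from limited experience in wheat. Pilot them on spare buds, checking for rare blank barcodes and correctly placed markers, and use your photographs to set an acceptable background.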